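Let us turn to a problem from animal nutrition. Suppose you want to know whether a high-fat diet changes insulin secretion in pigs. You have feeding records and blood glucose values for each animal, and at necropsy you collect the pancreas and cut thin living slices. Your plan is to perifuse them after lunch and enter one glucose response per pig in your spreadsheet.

Ask yourselves what that number would describe. In human pancreatic slices, cutting leaves the glucose response temporarily muted, and several hours of preincubation and washout apparently fail to restore it. If pig tissue behaves likewise, you will understate what each animal can do. Nor can you assume that the error cancels between diets, because the two groups may tolerate cutting differently.

So plan on about 24 hours of recovery before you measure. Lay the slices on coated, gas-permeable dishes, since a day without enough oxygen would add a second injury. Include protease inhibitors to restrain self-digestion, and feed every 8–12 hours. The next day, wash in low glucose, record basal release, and challenge with high glucose and finally KCl. Divide each fraction's insulin by the average basal value, and look at the absolute amounts too.

Bear in mind that the human evidence is modest and that we are extrapolating to pigs. Before the main experiment, run consecutive slices from your pilot animals on both days, then fix one schedule for every pig.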